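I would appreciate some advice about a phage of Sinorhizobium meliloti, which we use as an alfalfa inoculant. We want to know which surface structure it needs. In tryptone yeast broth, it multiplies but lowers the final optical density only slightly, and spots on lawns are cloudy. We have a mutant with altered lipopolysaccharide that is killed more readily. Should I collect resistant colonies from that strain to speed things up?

Try other media with your wild type first. A sensitised background can change which mutants appear, and may give you resistant cells that still bind phage. Meanwhile, your broth may leave the receptor so scarce or hidden that ordinary cells survive and bury the mutants.

Inoculate your broth and a couple of suitable defined media at 10⁵ CFU/mL, each with and without phage at a multiplicity of 1. Read optical density at the usual growth temperature until the controls plateau. Divide the area under each infected curve by that of its control, and pick a medium combining a small ratio with clearing you can see.

Then stay in that medium for starter cultures, selection, restreaking and confirmation. Sequence independent resistant isolates beside the parent. Measure free phage after ten minutes at a multiplicity of 0.01. Receptor mutants should leave nearly all of it unbound, and complementation should restore binding and plaques.

This advice rests on a narrow Pseudomonas precedent, and results from other groups are mixed. Let your wild-type curves decide whether it transfers.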